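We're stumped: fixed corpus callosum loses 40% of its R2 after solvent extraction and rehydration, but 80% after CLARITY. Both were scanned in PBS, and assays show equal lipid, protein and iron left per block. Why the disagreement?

My best bet is swelling. Your assays give amounts per block, whereas R2 depends on concentration. CLARITY tissue usually expands and stays swollen in PBS, while solvent-extracted tissue shrinks and may never fully rehydrate, so the same protein and iron relax very different amounts of water.

Measure block volumes from your existing images. As a rough check, subtract the PBS R2 from each tissue value and multiply by volume relative to that before treatment. If the results converge, that supports dilution. Retaining 60% versus 20% needs at least a threefold volume difference, or about 45% in each dimension. That's the upper end of CLARITY swelling, so dilution may explain only part.

You can also shrink a CLARITY block back to about its original volume in 47.5% 2,2′-thiodiethanol (TDE) and rescan once it stabilizes. TDE alters relaxation and adds its own signal, so include a vial of the medium and treat any R2 recovery as suggestive only.

For any remaining gap, I'd check these in order:

- The protein may be in a different state. Solvents aggregate it, favouring relaxation, while SDS unfolds it and can leave it more mobile. Stronger magnetization transfer in the extracted blocks, allowing for water content, would support this.
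- Washing may differ. Residual formaldehyde raises R2, and CLARITY removes it thoroughly. Wash both sets in PBS until R2 plateaus.
- The fits may be biased. Extend the echo train to cover the longer T2, match echo spacing and temperature, and exclude edge voxels.

If that doesn't settle it, run adjacent blocks through solvent, hydrogel only, SDS only and full CLARITY. Weigh and scan each before and after, since wet weight is an easy check on swelling.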